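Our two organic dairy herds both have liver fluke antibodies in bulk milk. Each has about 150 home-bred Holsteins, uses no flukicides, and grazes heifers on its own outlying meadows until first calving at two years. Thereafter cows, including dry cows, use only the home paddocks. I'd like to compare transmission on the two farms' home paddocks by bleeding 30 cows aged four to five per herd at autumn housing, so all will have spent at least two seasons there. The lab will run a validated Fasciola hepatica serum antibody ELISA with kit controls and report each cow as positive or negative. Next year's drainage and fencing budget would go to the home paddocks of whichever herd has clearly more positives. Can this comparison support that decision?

Your herds are well matched in breed, age and sampling season, and home-bred cows rule out infection bought in from elsewhere. A validated ELISA with kit controls should classify them adequately. Thirty cows per herd will only resolve a gap of roughly 25 to 35 percentage points, but you intend to act only on a clear difference.

The harder matter is where a positive cow acquired her infection. Each grazed the outlying meadows before spending two to three years at home, so your comparison needs any heifer infection to have stopped registering by then. Antibodies can fade over months once flukes are gone, but you use no flukicides to remove them. Although cattle clear many flukes naturally, some can survive for two years or more, and antibodies outlast them. A cow infected as a heifer could therefore still test positive at four or five without picking up anything at home, and a positive or negative result cannot distinguish her from one infected this summer.

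That carry-over need not cancel between herds, because each has its own meadows. A farm with wet heifer meadows and safe home paddocks could have more positives and receive money for the wrong land. Bulk milk cannot settle this, as it comes from cows with the same grazing history. Egg counts or coproantigen would show that flukes are present, but not where they were acquired.

So this comparison cannot support the decision on its own, because you need infections that can be dated to the home paddocks. I would instead bleed cows in both herds just before spring turnout, screening enough to find about 30 negatives of similar ages in each, and retest those same animals at autumn housing. Winter housing gives earlier infections time to become detectable, so cows that turn positive point to transmission at home. Even if it delays the spending, direct the budget to the farm where a clearly higher proportion turn positive.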